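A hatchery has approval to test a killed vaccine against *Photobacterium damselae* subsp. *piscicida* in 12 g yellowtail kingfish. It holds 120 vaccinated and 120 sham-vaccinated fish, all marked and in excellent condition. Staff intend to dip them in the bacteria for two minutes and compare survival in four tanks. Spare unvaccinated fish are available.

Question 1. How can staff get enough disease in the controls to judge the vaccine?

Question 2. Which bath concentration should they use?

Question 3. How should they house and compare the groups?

Answer 1. The usual approach is to strengthen the bath, but this bacterium seems to cross intact skin poorly, so mortality stays low and erratic even at 10⁷ CFU/mL. With approval for wounding, a blinded operator should anesthetize every fish and make one 1–2 mm tail cut just before dipping. This entry site makes mortality depend on dose, although it may hide protection acting in the skin.

Answer 2. Evidence for the cut is thin, so staff should pilot it three weeks ahead. They should test tenfold steps from 10⁴ to 10⁷ CFU/mL, using about 20 cut fish per dose across two tanks, with intact fish for comparison. If mortality rises with dose in both tanks, they should pick the concentration killing 60–80%.

Answer 3. Each tank should hold equal numbers from both groups, since uninjured fish rarely catch the infection from tankmates. Fresh cuts may raise that risk, so cut, sterile-bath controls belong both in these tanks and on separate water. Relative percent survival is 100 × (1 − vaccinated mortality/control mortality).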